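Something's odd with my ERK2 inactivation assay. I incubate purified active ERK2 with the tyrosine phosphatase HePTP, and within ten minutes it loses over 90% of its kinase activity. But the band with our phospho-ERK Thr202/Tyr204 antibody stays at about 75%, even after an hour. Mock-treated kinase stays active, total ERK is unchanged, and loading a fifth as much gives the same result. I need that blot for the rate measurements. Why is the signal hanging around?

Your antibody is probably recognising ERK2 phosphorylated on threonine alone. HePTP removes the tyrosine phosphate, which largely inactivates the kinase, but many Thr202/Tyr204 antibodies still bind the product. The band then pools the falling double form with the rising single form, making it unsuitable for rates. Your dilution argues against saturation.

1. Reblot with a general phosphotyrosine antibody such as 4G10, which suits purified ERK2. Signal should fall with activity. An antibody strictly requiring both phosphates also works.
2. To confirm, treat the one-hour product with lambda phosphatase, which should erase the remaining band. If it persists, suspect binding to unphosphorylated ERK2.
3. For rates, sample at 0, 0.5, 1, 2, 5 and 10 minutes into hot SDS buffer. Normalise phosphotyrosine to total ERK, with a time-zero dilution series for calibration.

Failing that, Phos-tag gels or intact mass spectrometry can resolve the singly and doubly phosphorylated forms. You can also digest with trypsin and quantify the two peptide forms, 80 Da apart, each against its own isotope-labelled standard, since they can ionise differently.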